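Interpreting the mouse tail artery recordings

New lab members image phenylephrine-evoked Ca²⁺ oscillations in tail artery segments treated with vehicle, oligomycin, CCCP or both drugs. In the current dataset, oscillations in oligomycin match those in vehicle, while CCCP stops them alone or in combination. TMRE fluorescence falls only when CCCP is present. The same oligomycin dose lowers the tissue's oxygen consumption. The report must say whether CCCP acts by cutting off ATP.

1. Look at oligomycin alone. When it inhibits oscillations, reactive oxygen species may be responsible, a possibility with mixed support that you would check using a mitochondrial antioxidant. Here it lowers respiration but spares oscillations, so there is no oligomycin effect to rescue.
2. Read the combined treatment as usual. CCCP still works with the synthase blocked, which argues against ATP drainage through synthase reversal.
3. Report that lost ATP synthesis is an unlikely explanation and that CCCP probably acts through depolarization, as the TMRE signal supports.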